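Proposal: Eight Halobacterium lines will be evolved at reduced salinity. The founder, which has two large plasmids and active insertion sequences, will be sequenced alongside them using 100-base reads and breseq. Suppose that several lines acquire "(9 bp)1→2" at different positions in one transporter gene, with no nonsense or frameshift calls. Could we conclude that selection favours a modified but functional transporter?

Review: Cross-contamination is the obvious objection to parallel mutations, but it would not place them at different positions. The weaker link is the assumption that a call assembled from short pieces describes the whole event. A long addition cannot be crossed by any one read, and if it has copies elsewhere, its interior can be mapped to them. Probably for this reason, a large change may be listed by its small border alone.

Your founder's elements duplicate about 8–11 bp on entry. Nine bases look like three extra amino acids, yet the two copies could have a kilobase between them. You would then be arguing for a finely adjusted protein when selection had repeatedly broken the gene.

Because breseq can show an insertion solely as its target-site duplication, please classify these alleles as probable insertions, multiples of three included. Amplify each site beside the founder, using unique flanking primers and enough extension for several kilobases. A product enlarged by roughly 0.5–2 kb should be Sanger-sequenced from both ends to identify the element, and the gene described as interrupted. Reserve "in-frame" for alleles whose sequence shows the two copies directly adjacent.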